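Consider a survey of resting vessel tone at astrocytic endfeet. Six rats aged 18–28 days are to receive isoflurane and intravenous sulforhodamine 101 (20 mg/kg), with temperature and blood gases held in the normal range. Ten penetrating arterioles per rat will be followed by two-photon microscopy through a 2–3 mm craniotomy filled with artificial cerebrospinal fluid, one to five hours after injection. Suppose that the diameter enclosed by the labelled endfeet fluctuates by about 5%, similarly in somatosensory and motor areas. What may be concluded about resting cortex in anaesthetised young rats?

My first question is whether the dye leaves this cortex at rest, since sulforhodamine 101 can provoke seizure-like activity when applied directly at around 100 µM or more. This dose is about 33 µmol/kg, so plasma might briefly reach a few hundred micromolar, as a rough estimate. But the blood–brain barrier admits only a small fraction, plasma levels fall before imaging, and astrocytes take up what enters. Neurons should see far less than with topical loading, and isoflurane further suppresses excitability. It would take substantial barrier damage to close that gap, and I would see this as dye leaking into the window, so I don't expect seizures to explain the result.

I also wonder how faithfully endfeet report tone. They enclose the vessel wall and any perivascular space, so their outline need not change by exactly the same percentage as the lumen. That limits the wording, but the stated measurement stands.

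I would conclude that the endfoot-enclosed diameter of penetrating arterioles fluctuates by about 5% at rest in these young rats, consistent with modest variation in tone, with no evident difference between somatosensory and motor cortex. That figure applies under isoflurane, which itself dilates vessels.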